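To choose a laser power, a two-photon microscopist must predict how fast a dye will fade. For many dyes, fading rises with at least the cube of power. For the DNA stain DAPI, fixed and excited near 590 nm, it appears to rise no faster than the square, for unknown reasons. The familiar rule exaggerates the damage.

Physiologists who mimic fever in mice must likewise choose a chamber temperature. The setting that suits the common C57BL/6J strain overheats C58/J mice, possibly because they are more active. In both cases, a habit of the original subjects has been mistaken for a law.

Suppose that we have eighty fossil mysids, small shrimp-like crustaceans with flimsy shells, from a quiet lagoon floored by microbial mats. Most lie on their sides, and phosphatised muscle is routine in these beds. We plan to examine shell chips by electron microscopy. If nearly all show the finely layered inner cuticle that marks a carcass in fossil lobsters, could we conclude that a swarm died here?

Here too a test is leaving the group that defined it, and will describe the newcomers as if they belonged. Lobsters correspond to the usual dyes and the common mouse, and their habit is to dissolve inner cuticle before shedding a thick shell. If mysids leave those layers intact, a drift of cast skins would be announced as a mass death.

There is reason to suspect this. In thin-shelled fossil prawns, limited evidence shows that moults can keep even the fine inner layers, perhaps because lightly calcified animals resorb less. Whether mysids do so needs checking.

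Layering alone would therefore leave these fossils indeterminate. Search whole bodies for muscle under visible and 365 nm ultraviolet light, and check apparently empty ones by comparing their emission spectra with those of local muscle and cuticle. Muscle identifies a carcass. Its verified absence from a well-exposed body indicates a moult, provided that comparable mysids routinely preserve it. In prawns, selective loss of the carapace strengthens that verdict, though mysids may shed differently. Then examine cuticle from a handful of each group, and use layering only if it separates them.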